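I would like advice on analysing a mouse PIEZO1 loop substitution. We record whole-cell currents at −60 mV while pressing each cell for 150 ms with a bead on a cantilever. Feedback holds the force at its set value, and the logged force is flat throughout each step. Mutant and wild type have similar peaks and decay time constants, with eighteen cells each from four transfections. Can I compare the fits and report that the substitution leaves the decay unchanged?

A mechanically evoked current can fall either because channels inactivate or because the stimulus fades and they deactivate. The two get mixed when a probe is parked at a fixed depth, since the cell relaxes and the force drops. A mutant that inactivates poorly can then look normal, and suction recordings are needed to settle the matter.

Your feedback maintains the load, and your force records confirm it. That loss of force is absent, so go ahead with your analysis.

Fit each current from just after its peak to the end of the step with I(t) = A·exp(−t/τ) + C, using matched forces for both constructs. Inspect the residuals, take one τ per cell, and compare the groups while accounting for transfection day. Give the difference with its confidence interval, so readers can see how much slowing you can exclude.

Report that decay under constant-force indentation was not detectably changed. Laboratories have mixed results on how much the stimulus matters, so name yours, and check the fits at a second force in your existing protocol.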